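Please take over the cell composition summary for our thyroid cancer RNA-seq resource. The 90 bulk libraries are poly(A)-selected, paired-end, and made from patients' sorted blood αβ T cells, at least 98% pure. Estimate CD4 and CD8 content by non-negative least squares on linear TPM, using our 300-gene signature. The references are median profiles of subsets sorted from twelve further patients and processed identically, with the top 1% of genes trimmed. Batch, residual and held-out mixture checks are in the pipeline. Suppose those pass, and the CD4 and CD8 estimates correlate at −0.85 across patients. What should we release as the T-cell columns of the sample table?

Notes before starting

A correlation of −0.85 could suggest that the regression is trading two similar references against each other. CD4 and CD8 cells share most of their transcriptome, and in whole tumour tissue that would worry me. But these libraries are sorted αβ T cells, nearly all of which are one or the other. A patient with more CD4 cells must have proportionally fewer CD8 cells, so perfect measurements would also be strongly anticorrelated. The held-out mixtures test directly whether the fit can separate them, and those pass.

Should I instead wonder why it falls short of −1? Non-negative least squares does not force the coefficients to sum to one. Variation in overall signature expression, ordinary noise and small double-negative populations can all loosen the relationship. Contamination of at most 2% leaves little room for a hidden major component, and the residuals give no sign of one.

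Reference mismatch is the next candidate, since signatures from healthy donors or another platform can misread cancer patients. Ours come from further patients, processed identically. Trimming the top genes might have removed useful markers, but a damaging loss would have shown up in mixture recovery. Neither gives me a reason to rebuild anything.

Then there is the difference between RNA share and cell share. Linear TPM deconvolution estimates the former, which matters greatly when cell types differ in size or activity. Circulating CD4 and CD8 cells are mostly small resting lymphocytes with similar RNA content, so the discrepancy should be minor for a descriptive sample table. Merging them into a total T-cell column would merely restate the sort and discard the useful variation.

I will release both columns, as estimated CD4 and CD8 fractions normalised to sum to one. The column description will say that they are complementary shares within sorted blood αβ T cells. I am confident that the anticorrelation is the expected arithmetic of this material, and it calls for no further analysis.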